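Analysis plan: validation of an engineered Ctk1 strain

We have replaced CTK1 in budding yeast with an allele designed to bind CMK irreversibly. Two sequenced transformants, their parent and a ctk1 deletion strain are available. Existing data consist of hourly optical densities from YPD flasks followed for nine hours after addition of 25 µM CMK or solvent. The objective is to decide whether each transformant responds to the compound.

Sensitivity will be decided from dilute cells spotted on YPD agar containing 10 µM CMK. Flask growth rates will not disqualify a transformant, because kinase activity in liquid can begin returning within one cell cycle, leaving a nine-hour fit dominated by recovering cells. Inhibition on agar can last for days.

All four strains will be matched for density, diluted threefold down to separate colonies, and spotted on drug and 0.1% DMSO plates. Sets held at 30°C and 16°C will be photographed daily until controls form clear colonies.

A transformant passes if CMK reduces its colony size relative to its own DMSO control while leaving the parent unaffected. Ctk1 is nonessential, so we expect small colonies resembling the deletion, most clearly in the cold.

Substrate phosphorylation will be immunoblotted before and 15 minutes after adding 20 µM CMK to log-phase cultures. Because findings differ among laboratories, we will check for recovery through 90 minutes. Longer treatments will use redosing every 20–30 minutes, with an identically treated parent and confirmation by blot.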